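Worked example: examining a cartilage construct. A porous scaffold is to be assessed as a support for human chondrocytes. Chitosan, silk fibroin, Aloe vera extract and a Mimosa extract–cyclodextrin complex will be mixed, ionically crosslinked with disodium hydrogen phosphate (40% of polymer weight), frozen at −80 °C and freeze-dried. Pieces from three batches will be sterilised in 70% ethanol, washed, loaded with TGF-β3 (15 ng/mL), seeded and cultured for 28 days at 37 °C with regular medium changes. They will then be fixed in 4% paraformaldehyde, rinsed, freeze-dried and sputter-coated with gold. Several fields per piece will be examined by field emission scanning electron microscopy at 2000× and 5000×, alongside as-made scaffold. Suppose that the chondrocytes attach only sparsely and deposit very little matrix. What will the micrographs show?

The reference scaffold is as-made, whereas the seeded pieces will have spent four weeks in warm medium. Any breakdown of the material will therefore appear only in the seeded samples, where debris or roughened walls might be taken for cells and matrix.

For that to change the reading, the scaffold would have to break down enough to cover its walls with convincing cell-sized bodies or a fibrous coating. This is unlikely. Ethanol promotes the insoluble β-sheet form of silk fibroin, which degrades very slowly in culture. Chitosan is insoluble at the pH of the medium, and a sparse population of chondrocytes supplies little enzyme to attack either polymer. The soluble extracts and excess phosphate will leach out, and loose debris will largely leave with medium changes and rinses. Some pitting, rounding of edges and occasional flakes can be expected, but irregular fragments look quite different from a layer of cells joined by matrix, and several fields from three batches will keep an odd particle from dominating the interpretation.

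The micrographs will show a porous scaffold with mostly bare walls, broadly like the as-made material although somewhat weathered. Occasional rounded or flattened chondrocytes, roughly 10–20 µm across, will sit singly or in small groups, and many fields at 5000× will contain none. At most, a few wisps of matrix will lie beside the cells. The pores will remain open, without cell sheets or a dense fibrillar network, correctly indicating poor colonisation.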